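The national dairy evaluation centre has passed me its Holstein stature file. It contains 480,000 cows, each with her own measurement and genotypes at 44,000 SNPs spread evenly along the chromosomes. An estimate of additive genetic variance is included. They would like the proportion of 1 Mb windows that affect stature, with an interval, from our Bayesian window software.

I will estimate the proportion, P, directly from all the SNPs, with a uniform prior and a common effect variance. That approach becomes unreliable when SNPs vastly outnumber records, because windows can apparently fit noise and nearly all get included. In that case one estimates P on a thinned panel and fixes it for the dense run. Here I have about eleven cows per SNP on an already moderate panel, so a separate pilot has no purpose.

1. I will divide the genome into W windows of 1 Mb and count the SNPs, m, in each.
2. Each SNP in an included window gets inclusion probability min(1, k/m). At this density, k = 10 is a reasonable choice.
3. The effect variance gets prior mean Va/(H × P₀ × W × k), using the centre's additive variance Va, the mean heterozygosity H and my starting value P₀. I will keep it common to all windows, since individual variances would blur the difference between an excluded window and one with negligible effects.
4. Every iteration will update P from Beta(1 + w, 1 + W − w), with w being the number of windows currently in the model.
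5. I will start chains at 0.04 and 0.4, discard burn-in, and check that they mix well and settle in the same place. As a routine test of the software, I will also analyse a trait simulated with known P on these genotypes.
6. If those checks pass, I will pool the draws and report the posterior mean and 95% credible interval. The same run provides each window's inclusion probability.

My report will state the window size and priors, because P is defined relative to those windows and the interval assumes that the model describes stature reasonably well.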